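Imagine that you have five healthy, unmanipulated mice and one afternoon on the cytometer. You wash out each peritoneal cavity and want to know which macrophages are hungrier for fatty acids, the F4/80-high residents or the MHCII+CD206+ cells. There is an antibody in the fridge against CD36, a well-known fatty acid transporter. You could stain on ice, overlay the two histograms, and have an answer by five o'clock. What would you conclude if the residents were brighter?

You could conclude that they have more CD36 on their surface. If you also called them hungrier, you would have it backwards. In the naive peritoneum, it is the dimmer cells, the MHCII+CD206+ ones, that take up more of the fluorescent fatty acid BODIPY C16 ex vivo. They may be hiding CD36 inside, or they may not be using it at all. In any other tissue, remember to test the antibody against uptake before you trust it.

So let's spend your afternoon feeding the cells. Take a million, rinse them in warm RPMI, and put them in 200 µl of RPMI with 0.5 mM BSA and 5 µM BODIPY C16. Leave them at 37 °C for 20 minutes. Then wash twice with cold PBS containing 2% FBS and 2 mM BSA, stain for viability and your three subset markers, and go straight to the machine.

Bring tubes without BODIPY too, because macrophages glow on their own. Subtract each subset's glow, compare the two within each mouse, and let the fatty acid signal pick your winner.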